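A tube of blood serum can kill a probiotic E. coli raised in rich broth, yet let the same strain multiply if it was raised in minimal medium. Nobody knows why, but the safety verdict depends on the starter culture.

Similarly unexplained, production yeast held longer in slow continuous culture can show poorer viability and yield after a shift to near-zero growth. Both tests inherit something from the preceding culture.

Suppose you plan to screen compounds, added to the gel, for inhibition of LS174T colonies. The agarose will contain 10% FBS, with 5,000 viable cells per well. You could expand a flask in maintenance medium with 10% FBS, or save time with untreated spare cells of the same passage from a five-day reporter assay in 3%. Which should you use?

The sources differ in recent nourishment, whose effects can persist through an otherwise identical assay. The spare cells have both a different medium, like the bacteria, and a wait in it, like the yeast. They risk leaving you nothing to inhibit.

Expand the flask. Five days in 3% FBS can nearly abolish LS174T colony formation, and 10% in the gel does not reverse this. The mechanism and recovery time are unknown.

1. Keep cells in 10% FBS from seeding to harvest.
2. Plate triplicates, score at 10 to 20 days, and confirm growth in vehicle wells.
3. If a follow-up requires pretreatment in 3%, include untreated cells from both 3% and 10%, so that a suppressed baseline is visible.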